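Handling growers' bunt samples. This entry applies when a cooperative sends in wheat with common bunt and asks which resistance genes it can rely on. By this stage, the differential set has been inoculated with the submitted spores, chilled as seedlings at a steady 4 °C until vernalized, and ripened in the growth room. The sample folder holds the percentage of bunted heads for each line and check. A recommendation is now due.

1. Report growth-room scores above 10% as provisional. Long chilling plus indoor culture can fail genes that protect crops, even with normal checks.
2. Plant the set outdoors for two autumns with the same spores, in at least two randomized blocks, because the cutoff belongs to field conditions.
3. Require about 50% bunt or more in the susceptible check, since weak infection gives false passes.
4. Reject only genes repeatedly exceeding 10% outside, as no single factor converts indoor scores.
5. Recommend those failing solely indoors in combination with other effective genes, because they may be environment-sensitive.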